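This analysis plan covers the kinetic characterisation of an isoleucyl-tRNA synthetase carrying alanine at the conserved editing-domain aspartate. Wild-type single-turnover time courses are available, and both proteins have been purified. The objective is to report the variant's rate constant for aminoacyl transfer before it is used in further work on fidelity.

Sampling will accommodate up to fivefold slower transfer. Wild-type timing could truncate the curve, because this distant substitution can slow synthesis severalfold, and normal transfer in the *E. coli* mutant is an unreliable precedent.

Since evidence across orthologues is limited, a pilot will set the schedule. Background-corrected product at time t, three wild-type half-lives, will be divided by product at forty to give f. From k = −ln(1 − f)/t, samples will be placed at 0.25, 0.5, 1, 2 and 4 times 0.693/k. These and the endpoint will be fitted to a single exponential.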